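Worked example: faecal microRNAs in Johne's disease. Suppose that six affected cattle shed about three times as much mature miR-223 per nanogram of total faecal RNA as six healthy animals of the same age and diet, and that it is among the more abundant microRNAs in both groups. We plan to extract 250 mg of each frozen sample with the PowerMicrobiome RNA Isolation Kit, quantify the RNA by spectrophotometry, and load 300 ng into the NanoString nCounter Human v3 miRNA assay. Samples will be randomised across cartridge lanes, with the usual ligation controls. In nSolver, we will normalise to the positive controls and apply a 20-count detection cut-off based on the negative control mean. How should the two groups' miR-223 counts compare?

The first question is whether a human assay can recognise the cattle molecule. Tag ligation and probe hybridisation require a close sequence match, so divergent microRNAs can be missed. Mature miR-223, however, is conserved between cattle and humans, and the miR-223-3p probe should recognise it.

Extraction could lose some target. Bead beating and denaturing lysis release RNA and suppress nucleases, but short RNAs bind silica less readily than long ones, so the kit's higher-ethanol conditions for small RNA recovery should be used. A similar fractional loss in both groups lowers the counts while preserving their ratio. Erasing the difference at the cut-off would require an abundant microRNA to fall close to background, which is unlikely with suitable binding conditions and 300 ng of input.

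Carried-over guanidine, ethanol or faecal pigments could inhibit ligation or distort absorbance, and normalising to the positive controls would correct neither. To cancel the effect, though, these would have to depress the signal about threefold specifically in affected animals. Inhibitor removal, column washing and the shared diet make that unlikely, and the ligation controls would reveal substantial inhibition. Microbial RNA dominates the measured mass, but the stated difference is already per nanogram of total RNA, so equal loading preserves it.

The affected cattle should therefore show roughly three times the miR-223 counts of the healthy cattle, with both groups above the 20-count cut-off. Background may compress the ratio slightly if the healthy counts are modest, but the direction and approximate size should hold.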